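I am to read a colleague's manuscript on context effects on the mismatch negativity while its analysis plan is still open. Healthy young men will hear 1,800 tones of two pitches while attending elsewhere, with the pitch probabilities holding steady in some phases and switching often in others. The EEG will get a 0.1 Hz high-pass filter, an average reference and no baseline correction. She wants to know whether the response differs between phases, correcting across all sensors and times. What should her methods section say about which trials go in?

The natural choice would be the conventional one, where a deviant is a pitch change after at least five identical tones and the standard is a run's sixth tone. With her preprocessing, that gives a strong overall mismatch negativity, yet it sometimes misses that the response near 200 ms is larger in stable than in volatile phases. This is my main comment, because she could take a handsome difference wave as grounds for believing a null interaction.

The likely trouble is noise from scarce trials and leftover slow drift. She should expect only about 120 deviants from the whole sequence under that rule, before dividing them between phases.

I will ask her to write down these steps in advance. First, count the identical tones immediately preceding each tone. Second, keep the tones for which that count is two or more, calling them deviants if the pitch changes and candidate standards if it repeats. Third, subsample the candidates until they equal the deviants in number at every count. If twenty deviants follow runs of three, she keeps twenty standards that also follow runs of three. Finally, compute deviant minus standard for each phase and test the stable–volatile difference with her planned correction. The third step cannot be skipped, since the benefit is established only with the matching in place.

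She will ask whether this is sure to work. I can tell her that, in this paradigm with healthy young men and her pipeline, the matched two-repetition rule detects a phase difference that the stricter rule can miss in the very same recordings. She can adopt it as the recommended analysis. I cannot give her a trial count that guarantees significance in her sample.

My report will request a prespecified minimum of two repetitions, with standards matched on preceding run length.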